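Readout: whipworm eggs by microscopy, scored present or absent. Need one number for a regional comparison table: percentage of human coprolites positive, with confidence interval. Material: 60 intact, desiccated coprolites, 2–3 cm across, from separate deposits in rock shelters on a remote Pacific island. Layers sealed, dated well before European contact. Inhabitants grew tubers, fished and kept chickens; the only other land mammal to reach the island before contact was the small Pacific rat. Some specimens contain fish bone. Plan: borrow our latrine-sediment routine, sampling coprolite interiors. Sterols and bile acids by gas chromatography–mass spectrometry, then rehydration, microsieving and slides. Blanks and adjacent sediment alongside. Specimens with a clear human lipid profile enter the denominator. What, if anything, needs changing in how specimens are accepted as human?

Your routine comes from latrines, where the structure itself points to people and the lipids mainly confirm faeces and distinguish them from livestock waste. A rock shelter gives no such assurance, so what matters is whether anything else could have left a dropping that passes your test.

Dogs and pigs would ordinarily be the concern. Both can eat human food and faeces, blurring their lipid profiles, and both carry their own whipworms. However, neither reached your island before contact, and the sealed, dated layers exclude later arrivals. Rats were present and could have eaten fish scraps, but their pellets are millimetres wide and cannot account for an intact specimen 2–3 cm across. Chicken droppings differ in form and should lack the human combination of abundant coprostanol and deoxycholic acid. Fish bone might suggest a seal, if one could reach the shelters, but a marine carnivore should give a cholesterol-rich profile with different bile acids. The bone is also just what you would expect from people who fished.

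Could the signal have moved in from elsewhere, or decayed? These lipids are poorly mobile in dry deposits, and desiccation favours their survival. You are also sampling interiors, with adjacent sediment and blanks to reveal contamination.

A latrine also averages many people, whereas a coprolite records one, and some people convert little cholesterol to coprostanol. You may therefore reject a few human specimens. That would widen the interval, but would shift the percentage appreciably only if such rejections were both common and strongly tied to infection. Conversion reflects gut bacteria and diet, and your acceptance rule takes no account of eggs, so there is little basis for expecting that combination. Sampling separate deposits also limits repeat counting, and your figure is properly expressed per coprolite.

Nothing needs changing in how you accept specimens as human. Use those with a clear human lipid profile as the denominator, and report the percentage positive with its binomial confidence interval as planned.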